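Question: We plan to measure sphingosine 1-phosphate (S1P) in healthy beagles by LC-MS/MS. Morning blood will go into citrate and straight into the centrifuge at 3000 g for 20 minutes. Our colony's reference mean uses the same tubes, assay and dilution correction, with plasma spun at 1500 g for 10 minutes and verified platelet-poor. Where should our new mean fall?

Best answer: Citrate dilution is the usual suspect in such comparisons, but you correct for it identically.

What differs is that you're driving a separation beyond a setting that already works. Once the intended job is done, additional forcing may mostly feed unwanted effects. Motor-driven actin filaments show this pattern: they form rotating rings at moderate density, but fewer when more are loaded, probably because crowding holds them in straight streams.

Your intended job is removing platelets, which store S1P, and the reference has few left to remove. Meanwhile you'll be packing red cells, another store, more tightly. A resulting rise could be mistaken for a change in the colony.

So don't count on a lower mean. In human citrate plasma, 2000 g or more for 20 minutes can raise S1P slightly, possibly through red cell release. Laboratories report mixed results, and in dogs it's only a suspicion. Split fresh blood from several beagles between both protocols, count residual platelets, and compare S1P within each dog. Predict lower values at 1500 g only if your own counts confirm platelet removal, and adjust the reference mean by the measured geometric mean ratio, new over old.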